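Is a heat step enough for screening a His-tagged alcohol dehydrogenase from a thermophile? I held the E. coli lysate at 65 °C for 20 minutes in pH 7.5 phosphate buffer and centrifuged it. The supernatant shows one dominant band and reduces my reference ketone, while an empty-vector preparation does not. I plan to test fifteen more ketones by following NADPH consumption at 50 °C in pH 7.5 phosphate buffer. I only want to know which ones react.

Yes, go ahead with the heated supernatant. The situation that calls for more caution is an enzyme enriched by heat at neutral pH and then assayed in acid. Such a preparation can precipitate after the shift and make real substrates appear unreactive. Evidence for that is slim, but it is a reason to consider unheated affinity purification for acidic assays. You prepare and assay at pH 7.5 in the same buffer, so that shift never happens, and a column would add little.

Run the screen in the usual way. Add the same amount of supernatant to each reaction, start with the ketone, and record the initial fall in absorbance at 340 nm. Subtract the slope of a blank without ketone, since NADPH decays on its own at 50 °C. Include your reference ketone as a positive control, and test any hits with the empty-vector preparation to exclude surviving host activity.

As a routine check on the batch, spin one finished reference reaction and confirm by gel that the enzyme remains in the supernatant. Then report the ketones whose rates clearly exceed the controls.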